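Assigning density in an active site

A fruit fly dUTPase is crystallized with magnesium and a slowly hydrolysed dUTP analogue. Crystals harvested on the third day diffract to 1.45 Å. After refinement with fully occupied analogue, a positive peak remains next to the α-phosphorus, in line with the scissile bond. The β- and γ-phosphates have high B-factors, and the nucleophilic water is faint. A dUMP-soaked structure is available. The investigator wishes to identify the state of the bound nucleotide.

The high B-factors of the leaving group, together with the faint water, suggest that some sites have already reacted. Testing this requires the pose of product formed inside these crystals, which is best obtained by letting identical co-crystals finish the reaction.

The soaked structure is an unsafe substitute. Hydrolysis inverts the phosphorus and places the incoming oxygen on the attack axis, an arrangement that can outlast both ordered magnesium and the leaving group. Externally supplied dUMP may instead lie rotated and displaced by an ångström or more. A mixture built from it then leaves the axial peak empty, encouraging a pentacovalent interpretation.

1. Grow co-crystals under the original conditions and age them without replenishment, since excess analogue can maintain substrate in the site.
2. Measure the first-order hydrolysis constant k by drop assays or phosphorus-31 NMR. Allow about 3/k for 95% conversion, and sample several ages because lattice and solution rates may differ.
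3. Require omit maps with a sharp monophosphate and no β- or γ-phosphate, supported by phosphorus anomalous differences where measurable. This establishes the product state independently of the disputed map.
4. Beginning with unliganded protein, fit the phosphate to omit density without borrowing published coordinates. Reproduce the pose in several crystals.
5. Superpose the aged and soaked references on the third-day structure to see which supplies an oxygen at the peak.
6. Assign substrate occupancy q and aged-product occupancy 1 − q, and refine both as tetrahedra. If the leaving group departs on cleavage, its density estimates q.

Fit alone cannot exclude an intermediate, and apparent planarity can result from averaging. Confirm that the leaving group is weaker than the α-phosphate and that its B-factors become reasonable at partial occupancy.

This procedure rests on one enzyme, and relaxation between poses has only been inferred. Other products may relax or dissociate before measurement. Where step 5 reveals identical poses, either reference is acceptable.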